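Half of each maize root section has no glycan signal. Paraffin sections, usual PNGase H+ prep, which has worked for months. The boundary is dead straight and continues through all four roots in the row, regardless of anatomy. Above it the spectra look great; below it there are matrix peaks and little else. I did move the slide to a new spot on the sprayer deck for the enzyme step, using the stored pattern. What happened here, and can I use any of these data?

The enzyme spray almost certainly missed half the slide, because the stored pattern didn't cover its new position. A straight edge crossing four roots isn't biology, and the matrix peaks show that matrix reached the blank side.

1. Confirm by running the pattern with water on water-sensitive paper in that position.
2. Keep data from the good side, excluding a millimetre or two at the boundary where dosing tapers. Treat the rest as missing, and avoid whole-root comparisons.
3. Repeat on spare sections, with the pattern extending at least 5 mm beyond the tissue and glycoprotein control spots at both ends.

If sections are scarce, remove the matrix with ethanol, rehydrate, then respray and digest. The missed half should still hold its glycans, but treat rescued images as qualitative.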